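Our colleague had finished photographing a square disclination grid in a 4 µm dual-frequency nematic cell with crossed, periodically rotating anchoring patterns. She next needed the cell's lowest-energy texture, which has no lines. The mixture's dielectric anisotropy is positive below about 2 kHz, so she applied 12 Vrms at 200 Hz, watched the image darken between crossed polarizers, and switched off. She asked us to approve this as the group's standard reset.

We asked for a change. The dark image shows that the bulk director stood upright under the field, but the structure of the grid can survive that. An energy barrier separates it from the line-free texture, so patches may return at zero field. Extra voltage does not dependably prevent this.

She should break up the lines first by passing through the crossover, where the dielectric anisotropy changes sign. Driving there produces strong director fluctuations that disrupt the network. A reasonable start is to sweep from 6 kHz down to 1 kHz at a constant 8 Vrms over tens of seconds. If lines survive, she should sweep more slowly or raise the amplitude a little. She should then hold at 1 kHz until the cell is mostly vertical and clear of lines, and only then switch off.

The best sweep speed is not established, so approval should wait until she has inspected the relaxed cell over several cycles, with and without polarizers. A few domain boundaries are acceptable, but any periodic patch means erasure failed.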